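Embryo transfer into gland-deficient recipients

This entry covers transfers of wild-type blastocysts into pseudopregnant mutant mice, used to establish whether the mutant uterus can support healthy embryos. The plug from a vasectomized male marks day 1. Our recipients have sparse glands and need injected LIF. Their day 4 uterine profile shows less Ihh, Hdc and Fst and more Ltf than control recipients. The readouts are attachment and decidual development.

1. Profile recipients on day 5 before booking transfers. Weak progesterone responses can delay receptivity, making routine day 4 LIF falsely negative. Markers that never normalize argue against waiting.

2. Transfer as usual, but withhold LIF until the profile matches day 4 controls, because LIF requires priming. For a one-day lag, give 50 µg intraperitoneally on day 5 at 09:00. Pilot this, since it derives from one naturally mated line.

3. Score blue bands and COX2 on day 6. Include vehicle recipients, as some attachment occurs spontaneously.

4. Compare decidua at equal intervals after attachment, since younger sites look deficient anyway.

5. If decidua remain poor, induce diapause in embryo-bearing females of both genotypes to test longer priming. Perform ovariectomy on the morning of day 4, then supply progesterone (2 mg daily, subcutaneously) from day 5 until collection. Give estradiol (25 ng, subcutaneously) and LIF (50 µg) on day 9. Examine attachment on day 10 and decidualization on days 11 and 13, because one does not guarantee the other.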